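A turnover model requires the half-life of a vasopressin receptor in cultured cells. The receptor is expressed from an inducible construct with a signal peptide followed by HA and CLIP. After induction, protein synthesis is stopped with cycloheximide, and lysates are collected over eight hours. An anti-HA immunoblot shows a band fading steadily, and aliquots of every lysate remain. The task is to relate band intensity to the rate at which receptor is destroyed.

Fitting the fading band directly could mistake maturation for destruction. Let I be immature receptor and M be mature, N-glycosylated receptor. Suppose I matures with rate constant k, and the two forms are degraded with constants d and e. Without synthesis,

dI/dt = −(k + d)I and dM/dt = kI − eM.

Adding these cancels the maturation term, so only degradation lowers I + M.

A blot reports aI + bM, where a and b are detection efficiencies. For anti-HA on this tag arrangement, b can be near zero despite denaturation, even when M predominates. The apparent half-life is then ln 2 / (k + d), which says nothing about mature receptor loss.

Therefore, reblot with anti-SNAP/CLIP to detect both forms. Include parental lysate to exclude nonspecific bands, and cells given about 6 µM tunicamycin throughout induction, in which a faster band replaces M. Using background-subtracted intensities, calculate T = (M + I) / loading signal, and find when T falls to half its starting value.

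Poor HA recognition is not established for every construct or antibody, so compare both antibodies on the same aliquots.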